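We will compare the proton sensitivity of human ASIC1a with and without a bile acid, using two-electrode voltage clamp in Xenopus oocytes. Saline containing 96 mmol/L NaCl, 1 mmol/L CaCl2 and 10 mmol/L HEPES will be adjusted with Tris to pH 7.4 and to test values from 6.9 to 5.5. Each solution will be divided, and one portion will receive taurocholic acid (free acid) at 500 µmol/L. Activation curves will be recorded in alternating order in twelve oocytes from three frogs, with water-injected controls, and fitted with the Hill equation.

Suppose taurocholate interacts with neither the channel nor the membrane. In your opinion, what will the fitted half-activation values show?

Taurocholic acid is a strong sulfonic acid, so adding it after pH adjustment delivers about 0.5 mmol/L of protons. That seems small beside 10 mmol/L HEPES, but only the basic form can absorb them. With a pKa near 7.5, this amounts to roughly 2 mmol/L at pH 6.9, 0.9 at pH 6.5 and 0.1 at pH 5.5. The Tris is already almost fully protonated and adds little protection.

By rough calculation, nominal pH 6.9 becomes 6.75, 6.7 becomes 6.5, and 6.5 becomes 6.15. At about 6.2 and below, the buffer is exhausted and the pH falls to around 5 or lower. These errors are large for a channel that activates steeply around pH 6.5. The holding solution falls only to about 7.3, which may increase steady-state desensitisation but matters less for normalised curves. Neither alternating order nor water-injected controls corrects the acidification.

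The fitted half-activation value will therefore shift to a higher nominal pH with taurocholic acid, by roughly 0.2 units, and the curve will steepen, falsely suggesting increased proton sensitivity. The remedy is to use sodium taurocholate or readjust each solution after addition, verifying the final pH and preferably including MES for the acidic range. The two curves should then coincide.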